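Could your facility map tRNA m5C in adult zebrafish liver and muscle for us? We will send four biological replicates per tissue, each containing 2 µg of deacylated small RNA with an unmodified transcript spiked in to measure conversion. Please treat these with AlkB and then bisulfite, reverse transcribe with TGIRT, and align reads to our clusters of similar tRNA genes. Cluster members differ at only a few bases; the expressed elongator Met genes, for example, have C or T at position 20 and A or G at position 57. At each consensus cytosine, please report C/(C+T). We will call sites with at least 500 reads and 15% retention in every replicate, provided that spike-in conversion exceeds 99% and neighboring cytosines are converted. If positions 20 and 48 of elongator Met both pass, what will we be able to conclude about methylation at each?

The ratio C/(C+T) measures methylation only if every molecule began with a cytosine at that position and the reverse transcriptase copied it faithfully. Your cluster breaks the first assumption at position 20, so I need to think about what the T-bearing genes contribute.

If their uridine is read normally, it looks like converted cytosine and simply dilutes the signal. That could not create a false call. However, uridine at position 20 is commonly modified, to dihydrouridine or sometimes acp3U, and a modified base can make TGIRT misincorporate, particularly a bulky one like acp3U. Some of those reads could appear as C. I would not expect AlkB to remove either modification, and the error could recur in every replicate. Your unmodified spike-in and converted neighbors would look perfect throughout. The C-bearing members raise a related risk, because any m3C that escapes AlkB could also resist conversion.

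General underconversion worries me much less, since the spike-in tests the chemistry and the neighboring cytosines test whether the tRNA was locally unfolded. With 500 reads in each of four replicates, sampling noise is also an unlikely explanation. Position 48 benefits from all of these checks and, assuming it is C throughout the cluster, has no uridine population to confuse it. It is also a usual location for m5C in tRNA.

If both pass, I would therefore be fairly confident of m5C at position 48, as an average across the cluster. At position 20, I would report only an apparent C signal of unresolved origin, with no methylation percentage.

We can run the mapping, with two additions. I would sequence an aliquot treated with AlkB but no bisulfite, to look for miscoding at position 20. I would also split the reads in both libraries by position 57, whose A or G survives bisulfite, provided your gene sequences show that it tracks the base at 20. C calls in the T-encoded group would point to miscoding, whereas retention in the C-encoded group, with clean reading in the untreated aliquot, would support m5C. If the two positions are not linked, position 20 will probably have to remain unassigned.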